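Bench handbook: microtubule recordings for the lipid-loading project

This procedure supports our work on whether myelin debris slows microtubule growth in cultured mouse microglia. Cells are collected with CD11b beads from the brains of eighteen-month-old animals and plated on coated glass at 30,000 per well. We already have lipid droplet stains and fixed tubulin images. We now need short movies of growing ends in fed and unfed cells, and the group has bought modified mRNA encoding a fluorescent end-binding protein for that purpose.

Go ahead with mRNA transfection. The occasion to reconsider it is work on neonatal mouse microglia obtained by shake-off and kept in serum. Those accept catalogue AAV-DJ readily: a single-stranded CBh vector at 5 × 10^4 genomes per cell gives faint, consistent plus-tip labeling within two days, with no detectable increase in inflammatory markers. They should need neither an evolved capsid nor a week's incubation, although laboratories disagree and anyone trying it should run a test well first. This project uses cells sorted from aged adults, which that finding does not cover.

1. Let the cells attach and spread in the project's usual medium, keeping the recovery time constant. Isolation is stressful, and adult microglia change with time in culture.
2. Test three mRNA amounts around the transfection reagent supplier's recommendation. Uptake and toxicity vary, so record both survival and the fraction of fluorescent cells.
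3. Inspect the wells at about six hours and again the next morning. Expression is rapid and transient, so this identifies a useful recording window.
4. Select the smallest amount that shows separate comets throughout a five-minute recording. Too much end-binding protein decorates the microtubule shaft and can change its growth.
5. Measure Il1b, Nos2 and Ifit1 in untreated, reagent-only and mRNA-treated wells, with LPS as a positive control. Even modified RNA can trigger innate responses that could be mistaken for effects of myelin.
6. Confirm that transfected cells still engulf debris, because delivery must preserve the behavior under study.
7. Record fed and unfed wells at matched times after transfection, at 37 °C and with identical illumination. Reporter level, temperature and light damage all affect the measurement.
8. Average the tracks within each cell, then compare conditions across independent isolations. Comets from the same preparation are not independent replicates.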